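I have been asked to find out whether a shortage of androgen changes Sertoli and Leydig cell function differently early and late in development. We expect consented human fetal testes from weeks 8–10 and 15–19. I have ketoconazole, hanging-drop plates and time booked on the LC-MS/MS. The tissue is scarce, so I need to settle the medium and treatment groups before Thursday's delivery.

Most people would start by putting hCG in every drop, since it drives fetal Leydig cells in vivo. But stimulation may offset a partial enzyme block, and my treated tissue might never become deficient. Even my older samples should make enough testosterone without it, so hCG and LH stay out of the base medium.

I will use MEMα with 10% fetal bovine serum, 2 mM each of glutamine and pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Each fetus will supply vehicle and 1 µM ketoconazole groups, both at 0.1% DMSO. A separate group gets 1 IU/mL hCG to show that the tissue responds. Another gets 1 µM flutamide, a receptor blocker, to check specificity.

I will keep 1 mm³ fragments in 40 µL hanging drops for 14 days, replacing all medium every 48 hours. Pooling each fragment's collections gives me enough volume, although it hides brief changes. After measuring testosterone and androstenedione, I will calculate suppression as 100 × (1 − treated/mean vehicle value from that fetus) and run paired tests within age groups.

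I expect testosterone to fall by roughly 70% early and a third or somewhat more later. Other labs have had mixed results, so I must confirm this at both ages first. If suppression is weak, I will pilot doses while checking cords, cleaved PARP and BrdU, since 10 µM can disrupt cords. Evidence for masking is thin, so if I ever need hCG, I will compare suppression with and without it.

Then I will assay secreted INSL3, AMH and inhibin B, because staining can miss altered function. In young tissue, both drugs should lower them, with flutamide leaving testosterone unchanged. If they hold steady in older tissue, I cannot assume insensitivity, because weaker suppression could also explain it.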